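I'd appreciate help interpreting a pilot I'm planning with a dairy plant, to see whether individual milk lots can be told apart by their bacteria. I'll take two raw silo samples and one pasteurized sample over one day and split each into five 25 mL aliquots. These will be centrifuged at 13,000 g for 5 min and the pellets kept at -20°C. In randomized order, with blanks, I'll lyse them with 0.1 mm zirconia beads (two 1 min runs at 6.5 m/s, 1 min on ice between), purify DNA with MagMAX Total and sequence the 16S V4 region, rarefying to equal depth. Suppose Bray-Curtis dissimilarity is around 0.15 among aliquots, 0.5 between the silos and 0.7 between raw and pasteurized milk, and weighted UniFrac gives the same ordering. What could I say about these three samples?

Let's follow the bacteria from the milk onward. Each bottle captures one part of a silo at one moment, so our five aliquots measure variation from splitting onward. In the centrifuge, most cells pellet, but some rise with the cream and free DNA largely leaves with the supernatant. Heat-killed cells can still pellet and contribute DNA. Freezing may rupture cells, but their DNA stays in the tube.

Next come the beads, where we could leave tough cells unopened or shear DNA from fragile ones. Could that swamp the differences? Every aliquot gets the same treatment, so the bias is largely shared, and its inconsistency is already included in our 0.15. That is far short of 0.5 or 0.7.

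Purification loses some DNA, PCR favours some templates, and rarefying drops rare taxa. Reagent DNA also enters along the way, which matters most if the pasteurized sample yields little template. It would have to supply a large share of reads to explain 0.7, and our blanks should reveal that.

With unremarkable blanks, we can say these three samples have clearly distinguishable bacterial DNA profiles, well beyond technical variation, and that the raw samples resemble each other more than they resemble the pasteurized one. Weighted UniFrac supports differences in lineage abundance beyond swaps between near-identical sequences. That is a successful pilot. It doesn't yet establish stable lot signatures, which organisms are alive, or how much of the difference pasteurization itself caused.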